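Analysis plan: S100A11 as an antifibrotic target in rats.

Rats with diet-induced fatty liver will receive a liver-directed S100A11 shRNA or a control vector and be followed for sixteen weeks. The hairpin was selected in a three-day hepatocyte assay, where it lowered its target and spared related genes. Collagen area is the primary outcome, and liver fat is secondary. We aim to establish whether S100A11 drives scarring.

We will immunoblot S100A11 and S100A10 in treated and control livers, early and at termination, using paralog-specific antibodies. In mice, sustained knockdown can deplete S100A10 protein unnoticed by qPCR or short cultures, potentially inflating fibrosis benefits and masking tumor protection. That evidence is thin and needs checking in rats.

If S100A10 falls, we will add an S100A10-only knockdown arm with matched depletion. Because laboratories disagree, this arm will establish whether the loss raises or lowers fat here. Outcomes will be attributed to the treatment unless S100A10 is preserved or restored.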